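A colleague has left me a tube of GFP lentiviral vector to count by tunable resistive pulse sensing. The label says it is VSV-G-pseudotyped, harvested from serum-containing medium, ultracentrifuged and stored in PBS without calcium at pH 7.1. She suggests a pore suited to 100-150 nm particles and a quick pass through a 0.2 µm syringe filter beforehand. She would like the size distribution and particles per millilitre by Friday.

That filter worries me. This vector has lost most of its serum, so it may be sitting in 400-500 nm clusters despite the neutral buffer. Filtering could discard about half the capsid protein and leave a convincing but unrepresentative population of singles. Unfiltered clusters could block the small pore or each register as one particle.

I will filter only the electrolyte and examine the stock with a larger calibrated pore, alongside buffer and processed mock harvest. Then I will add up to 10% serum across several vector dilutions, staying below pH 7.4 and using both pore sizes. Large pulses should become rarer as serum per virion rises.

Because serum brings its own particles, each condition needs a matched blank. I will confirm dispersal by p24 recovery through a test filter, and check the large objects' identity by anti-VSV-G bead depletion.

I will report the stored size distribution separately from the background-corrected dispersed count. My expected sizes come from limited light scattering evidence, so these controls must establish what happens in the pore.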